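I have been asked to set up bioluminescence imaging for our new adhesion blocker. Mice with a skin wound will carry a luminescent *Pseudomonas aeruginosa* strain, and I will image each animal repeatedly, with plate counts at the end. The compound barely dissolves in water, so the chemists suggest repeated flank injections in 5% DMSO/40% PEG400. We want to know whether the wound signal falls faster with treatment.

Photon counts depend on live, active bacteria, and both solvents inhibit *Pseudomonas* at these strengths. Even injected elsewhere, the mixture can lower bacterial burden and inflammation. If it dims every wound, subtracting the vehicle group cannot restore the lost room for improvement. I will therefore choose for inactivity first, starting with 10–20% w/v aqueous sulfobutylether-β-cyclodextrin. Evidence for wounds is thin, so I will check growth and light output in culture, then compare blank vehicle with saline in infected mice on our schedule. I will accept only a shift well below the expected benefit.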